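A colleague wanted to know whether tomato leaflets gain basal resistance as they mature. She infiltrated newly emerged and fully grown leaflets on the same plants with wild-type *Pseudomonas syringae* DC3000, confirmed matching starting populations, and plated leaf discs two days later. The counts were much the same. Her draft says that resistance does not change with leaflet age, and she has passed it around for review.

That conclusion could erase a real difference. In Arabidopsis, wild-type DC3000 can grow equally in leaves of unequal resistance, probably because its coronatine suppresses salicylic acid defenses. Evidence is mixed and tomato may differ, so she should test this directly. She should infiltrate an existing coronatine-deficient mutant alongside its parent, calculate young minus mature mean log₁₀ CFU/cm² for each, and test the age × strain interaction. A positive gap confined to the mutant would reveal mature resistance that the parent overcomes. Meanwhile, she can claim only similar wild-type growth.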